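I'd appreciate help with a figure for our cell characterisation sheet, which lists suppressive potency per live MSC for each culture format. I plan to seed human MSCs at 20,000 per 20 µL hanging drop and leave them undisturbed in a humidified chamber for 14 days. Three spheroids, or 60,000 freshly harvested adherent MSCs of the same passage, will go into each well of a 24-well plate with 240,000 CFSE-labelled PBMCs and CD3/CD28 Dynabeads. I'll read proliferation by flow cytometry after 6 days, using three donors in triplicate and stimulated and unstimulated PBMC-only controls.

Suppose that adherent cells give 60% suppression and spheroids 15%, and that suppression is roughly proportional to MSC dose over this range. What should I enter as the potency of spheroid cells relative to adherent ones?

The tempting arithmetic is 15 divided by 60, or 0.25, but that assumes three spheroids still contain 60,000 live cells. The adherent cells are counted just before the assay, whereas the spheroid count is two weeks old, so I need to consider what happens in the drop.

Twenty thousand cells in 20 µL is a million cells per mL, left unfed for 14 days. Low-glucose medium supplies about 110 nmol of glucose per drop. At a rough consumption of 1 to 3 pmol per cell per day, that lasts about two to six days. High-glucose medium or slower metabolism would extend this, but lactate would still accumulate and other nutrients would run down. Humidity only limits evaporation. MSCs also divide very little in spheroids, so dead cells will not be replaced, and a compact spheroid can look intact despite extensive death.

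How much loss would change the answer? With suppression proportional to dose, 50% survival makes the relative potency 0.5, and 25% survival makes it 1.0, explaining the entire difference. Losses of that order or greater seem quite plausible here. Adherent cells may also multiply during the six-day co-culture, widening the gap further. The PBMC-only controls reveal neither effect.

I would therefore not enter 0.25, which probably understates potency per live cell, and these data cannot supply the correct figure. I would dissociate parallel spheroids on the day of the assay and obtain an absolute live count, checking recovery, since percentage viability misses cells that have already disintegrated. Relative potency per live cell added is then 0.25 × 60,000 divided by the live cells in three spheroids. Better still, I would repeat with two- to three-day spheroids, or regularly fed ones, at matched live doses. Until then, I would enter "not determined", noting 15% versus 60% suppression per 60,000 cells originally seeded.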